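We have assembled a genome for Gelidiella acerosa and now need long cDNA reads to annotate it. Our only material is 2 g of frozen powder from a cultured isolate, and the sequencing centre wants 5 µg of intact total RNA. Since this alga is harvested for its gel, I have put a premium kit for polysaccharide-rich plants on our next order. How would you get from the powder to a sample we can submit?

Hold that order and start with an ordinary guanidine-based plant RNA column kit. In agar-producing reds, specialist kits can recover very little, and CTAB with lithium chloride typically gives a quarter or less of the ordinary column yield. The likely priority is stopping RNases quickly. CTAB earns its extra steps mainly in browns, with their phenolics and alginate.

You can also use homemade solutions:

1. Vortex 150–200 mg of still-frozen powder for one minute with 0.5 mL of 8 M guanidine hydrochloride, 20 mM MES, 20 mM EDTA.
2. Pellet debris at room temperature (15,000 g, five minutes).
3. Add an equal volume of absolute ethanol to the supernatant and pass it through a silica RNA column (8,000 g, one minute).
4. Repeat that spin with 400 µL of 3 M sodium acetate, then with two 500 µL portions of 70% ethanol.
5. Dry the membrane (13,000 g, five minutes), recover in 20 µL of water, and digest residual DNA.

Species coverage is thin, so try three aliquots first. Long reads need intact RNA, so require 28S/18S of 1.0 or higher, however good the yield.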